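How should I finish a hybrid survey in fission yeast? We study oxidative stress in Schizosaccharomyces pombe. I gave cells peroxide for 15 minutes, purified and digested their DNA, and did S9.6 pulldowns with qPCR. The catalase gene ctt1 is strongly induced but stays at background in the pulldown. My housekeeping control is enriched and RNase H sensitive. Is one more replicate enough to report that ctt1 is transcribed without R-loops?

A pulldown from purified DNA counts only the hybrids that survived the preparation. Those at a gene switched on minutes earlier may be too fragile, even while your housekeeping hybrids persist. Another replicate would repeat any such loss.

Use R-ChIP, which traps a hybrid-binding enzyme in place before lysis. Express FLAG-tagged RNase H1 from a regulated promoter, and prepare treated and untreated cultures of that strain and an empty-vector strain. Add formaldehyde to 1% straight into the flasks, leave for 10 minutes at growth temperature, and quench with glycine. Break the cells, shear the chromatin, reserve an input and immunoprecipitate with anti-FLAG. Wash, reverse the crosslinks and measure percent input at ctt1 and an intergenic site.

Look for a peroxide-dependent gain above both the intergenic site and the treated empty vector, since busy genes give spurious ChIP signal. That would support hybrids indirectly. Bear in mind that excess active enzyme can remove some. The case for this approach rests on limited budding yeast evidence, so check it alongside your existing assay.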